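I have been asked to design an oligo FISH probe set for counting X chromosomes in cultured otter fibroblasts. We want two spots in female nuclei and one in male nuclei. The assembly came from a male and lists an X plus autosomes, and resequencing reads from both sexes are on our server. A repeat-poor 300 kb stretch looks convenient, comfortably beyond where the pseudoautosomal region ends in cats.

What if females gave no spots? This male's Y could be buried, megabases at a time, in his assembled X or autosomes, so the cat boundary guarantees nothing. Before ordering, I'll scale each otter's coverage to its autosomes and plot female over male in local windows, retaining uncovered positions. I need a ratio near two throughout my stretch. Anything under roughly 0.3 becomes a Y candidate, which I'll verify by PCR for a male-only product. Merely clearing 0.3 won't reassure me, because genuine Y sometimes does too.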